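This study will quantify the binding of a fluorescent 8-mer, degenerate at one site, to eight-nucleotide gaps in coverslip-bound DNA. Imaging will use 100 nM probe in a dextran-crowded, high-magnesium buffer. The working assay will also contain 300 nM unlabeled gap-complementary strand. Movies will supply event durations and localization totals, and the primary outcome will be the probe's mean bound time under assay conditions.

We will compare dwell times and total binding with no competitor, with matched competitor and with single-mismatch competitor, including 300 nM of each. We will not presume that competition only blocks vacant sites, because a matched strand can markedly shorten measured dwells in this system without a designed toehold. As that finding has limited support and varies between laboratories, our own measurements will determine the analysis. If dwells remain constant while binding declines, we will adopt a blocking model. If they decrease, the primary outcome will be the dwell measured with 300 nM matched competitor.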